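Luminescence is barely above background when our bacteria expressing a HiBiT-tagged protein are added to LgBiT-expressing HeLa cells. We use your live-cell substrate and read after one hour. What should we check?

Most likely too little tagged protein is reaching the cytosol, but first check both luciferase halves:

- Lyse the bacteria and add purified LgBiT and substrate. A weak signal means poor expression or a buried tag, so adjust induction or add a linker, keeping the secretion signal free.
- Lyse the HeLa cells and add HiBiT control protein and substrate. If this is dim, try fresh substrate, then an earlier passage.

If both are bright, optimise delivery. Grow bacteria under secretion-inducing conditions, try MOIs of 10 to 100, and spin them onto the cells (300 g, five minutes). Read in white plates at 37°C every ten minutes for three hours, using an extended-duration substrate for longer runs. Include a known translocated protein and a secretion-deficient mutant, since even a small, reproducible rise over that mutant can be real.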